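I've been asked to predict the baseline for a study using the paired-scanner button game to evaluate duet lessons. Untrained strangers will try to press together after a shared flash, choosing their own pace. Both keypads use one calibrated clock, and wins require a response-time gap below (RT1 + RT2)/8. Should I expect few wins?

Clock mismatch is the obvious worry, but there is only one clock.

What bothers me is that pace feeds this score, and any extra input can pass for the ability being measured. Slow-growing yeast gain less volume before committing to division, so their size control looks faulty even when their timing is normal.

Here, quick reactions land close together. Strangers who just race could win often without coordinating, inflating my baseline and hiding any benefit of lessons.

I'll taper the fast margins: A = (exp(RT) − 1)/2.5 below 1.6 s, otherwise A = RT, all in seconds, with wins for raw gaps under (A1 + A2)/8. Players will hear that speed makes the task harder, but not the formula or breakpoint. Since other labs' findings are mixed, I'll pilot racers against coordinators and tighten the taper if racers keep up.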